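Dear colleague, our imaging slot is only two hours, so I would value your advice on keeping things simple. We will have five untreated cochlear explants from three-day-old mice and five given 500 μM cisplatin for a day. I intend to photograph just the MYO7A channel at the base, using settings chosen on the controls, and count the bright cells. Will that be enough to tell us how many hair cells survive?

No, you need phalloidin and a nuclear stain as well. After that treatment, neonatal mouse explants keep nearly all their basal hair cells but show barely any MYO7A, so your photographs would make a populated epithelium look empty. Add 0.25 μM phalloidin with your secondary antibody, then Hoechst. Spend the slot collecting one confocal stack per explant, covering 100 μm of basal turn. Count every hair cell that phalloidin outlines and that has an intact nucleus, including those with no visible MYO7A, and report the treated mean as a percentage of the untreated mean.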